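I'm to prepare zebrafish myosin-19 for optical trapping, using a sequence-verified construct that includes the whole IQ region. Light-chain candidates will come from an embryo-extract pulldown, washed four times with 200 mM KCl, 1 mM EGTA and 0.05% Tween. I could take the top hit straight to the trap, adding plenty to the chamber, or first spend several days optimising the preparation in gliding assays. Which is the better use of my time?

A truncated lever arm would be most people's first fear, but the verified construct covers the entire neck.

What bothers me is that the top hit gets its rank after four rounds of extraction. Such treatment rewards staying power, and a real but short-lived association can score zero. I remember that a yeast protein seen in granules after mild heat can be absent when those granules are spun down, though the standard markers are there. It probably comes loose during lysis.

My top hit could be like those markers, with its neighbours gone down the sink. I'd then be trapping a motor with a partly bare lever, and might record its poor performance as natural.

In human myosin-19, a washed EGTA pulldown finds the tightly bound regulatory chain and misses calmodulin, probably through dissociation. Yet calmodulin apparently takes two of three sites on the functional motor in EGTA, and flooding that motor with regulatory chain slows it. I can only suspect this of the fish protein, so gliding comes first.

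I'll add a 1 mM calcium pulldown, include controls without IQ motifs, and coexpress calmodulin with the top hit whatever turns up. Then I'll titrate both in EGTA, separately and jointly, with calmodulin at 0–10 µM. If calmodulin restores speed and the top hit erodes it, the trap chamber gets saturating calmodulin, and the top hit comes from coexpression alone.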